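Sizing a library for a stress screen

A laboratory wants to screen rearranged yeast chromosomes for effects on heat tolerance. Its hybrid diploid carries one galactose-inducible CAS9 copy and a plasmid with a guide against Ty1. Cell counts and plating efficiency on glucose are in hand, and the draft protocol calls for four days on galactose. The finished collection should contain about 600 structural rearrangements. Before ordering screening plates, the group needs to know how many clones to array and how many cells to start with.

Most people would multiply an hourly event rate by four days and order plates for a small, heavily rearranged library. That library would fall far short. Survivors of long induction carry about three alterations each, excluding aneuploidy, much as they do after two to four hours. Most have lost CAS9, probably because cutting itself removes the gene and so halts further change.

Only about half of the alterations are structural, the rest being loss of heterozygosity. Size the library accordingly:

Clones needed = 600 / (3 × 0.5) = 400.

Viable starting cells = clones needed / surviving fraction.

A pulse of two to four hours followed by glucose leaves roughly three quarters alive, so start with at least 550 cells. Four days leaves about one in a thousand and requires some 400,000. Choose the pulse. If long-induction colonies already exist, include those lacking CAS9, since they also carry rearrangements.

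These planning values rest on limited evidence. Remove the guide plasmid, sequence a pilot batch, and substitute your own average before ordering.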